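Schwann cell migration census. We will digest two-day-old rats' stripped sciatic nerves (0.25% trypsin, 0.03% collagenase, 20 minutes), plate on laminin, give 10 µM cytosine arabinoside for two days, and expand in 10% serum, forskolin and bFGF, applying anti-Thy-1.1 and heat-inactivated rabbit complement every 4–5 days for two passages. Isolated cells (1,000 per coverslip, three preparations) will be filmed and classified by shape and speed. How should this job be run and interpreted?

Your films will record the outline and movement of any adherent cell, so calling them Schwann cells depends on the purification. Stripping the nerves and giving cytosine arabinoside will remove many fibroblasts, but some will survive. Anti-Thy-1.1 is meant to kill those through complement lysis, and heat-inactivated complement cannot do that. As written, the fibroblasts will be coated with antibody and stay alive.

Would enough remain to matter? Forskolin favours Schwann cells and somewhat restrains fibroblasts, but 10% serum and bFGF support fibroblast growth through both passages. The final fraction needs measuring, although a few percent could plausibly become a substantial minority. Even 10% would put about 100 fibroblasts on each coverslip, enough to form a convincing class. If Schwann cells had only one migration mode, you could still see slender bipolar cells alongside broad, flat cells moving differently, and this would recur in all three preparations. Excluding flat cells would not solve it, because Schwann cells can also flatten, and shape is your outcome.

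Use active rabbit complement, kept cold and titrated with a complement-only control for toxicity, and confirm that it kills antibody-treated fibroblasts from your nerves. Then film on gridded coverslips, fix immediately, and stain for SOX10 or S100 alongside Thy-1 so that each track has an identity. Classify shape and speed only for confirmed Schwann cells, and report purity for each preparation. Any cultures already made with heat-inactivated complement should be treated as mixed nerve cells, whose classes cannot be called Schwann cell migration modes without that identification.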